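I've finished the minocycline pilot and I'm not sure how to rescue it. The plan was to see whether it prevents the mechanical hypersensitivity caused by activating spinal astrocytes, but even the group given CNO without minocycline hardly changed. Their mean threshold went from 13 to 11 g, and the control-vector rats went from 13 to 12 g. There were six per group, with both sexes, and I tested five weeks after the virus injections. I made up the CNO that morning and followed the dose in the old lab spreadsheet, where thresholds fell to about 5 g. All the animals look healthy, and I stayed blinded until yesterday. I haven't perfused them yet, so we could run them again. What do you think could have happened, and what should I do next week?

My best bet is that the astrocytes weren't adequately activated, through either weak expression or too little CNO. With no hypersensitivity to prevent, the pilot says nothing yet about minocycline. Five weeks is normally ample for expression, and six rats should reveal a fall to 5 g, so keep the animals and recover that effect first.

Expression is my first suspect if the virus lot or surgeon differed from the old study, since a poor aliquot, blocked pipette or wrong segment can affect a whole cohort. Next is the CNO. Check the spreadsheet against the original notebook for units, route, stock concentration and salt form. Typical systemic doses are 1 to 3 mg/kg, and intrathecal doses aren't interchangeable with these. Freebase CNO can also precipitate in saline, so dissolve it fully in DMSO first or use the water-soluble salt. Third, you may have missed the response, so compare testing times. Plot individual rats by sex as well, because a mixture of responders and nonresponders would suggest variable injections.

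If you anesthetized the rats for dosing, move that to the top of the list. Hypersensitivity appears to need touch and movement input during the first minutes of astrocyte activation, so it can be lost even when rats are fully awake at testing.

Early next week, after at least three days of washout, retest the receptor and control-vector rats that had no minocycline. Take two baselines, then give a verified CNO batch at the confirmed original dose, or 3 mg/kg IP if that remains uncertain. Inject them awake and let them move freely straight away. Test at 30 minutes and one, two and four hours, with a colleague recoding the animals. A known responder, if available, is your best check on the drug.

If thresholds fall, repeat the minocycline comparison after a week of washout, starting treatment before CNO. If they don't, perfuse two or three receptor rats about 90 minutes after another dose and examine the reporter and astrocytic Fos in the L4 to L5 dorsal horn on the tested side. Absent or misplaced expression means new injections. Good expression without Fos points toward drug delivery, so try DCZ at 0.1 mg/kg. If both are present, have an experienced tester repeat the behavior.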